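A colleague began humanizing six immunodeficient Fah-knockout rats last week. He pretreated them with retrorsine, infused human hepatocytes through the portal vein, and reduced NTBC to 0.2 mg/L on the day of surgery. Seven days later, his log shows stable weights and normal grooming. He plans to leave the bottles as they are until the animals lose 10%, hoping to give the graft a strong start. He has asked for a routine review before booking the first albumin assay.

These rats should go back on 5 mg/L today. Stable weight is poor reassurance in this model because liver injury can advance without it. Uninterrupted 0.2 mg/L is usually fatal within weeks, and cycling with nine-day injury periods can kill around half the animals.

After 4 days of recovery, he should give 7 days at 0.2 mg/L and keep alternating on dates written on the cage cards. Weight loss and clinical signs remain reasons to intervene sooner or euthanize. Good condition is never a reason to wait.

For future recipients, cycling should begin one week before the 2.5 million cells go in, which is one week after retrorsine at 30 mg/kg intraperitoneally.

His particular combination of a low dose and a weight trigger is untested, and the fixed regimen itself has modest support. He should verify it through repeated cycles in a few nontransplanted littermates, assessing survival, liver enzymes, and scarring. The albumin assay can go ahead, with eventual confirmation on sections from three lobes, but useful repopulation will take months.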